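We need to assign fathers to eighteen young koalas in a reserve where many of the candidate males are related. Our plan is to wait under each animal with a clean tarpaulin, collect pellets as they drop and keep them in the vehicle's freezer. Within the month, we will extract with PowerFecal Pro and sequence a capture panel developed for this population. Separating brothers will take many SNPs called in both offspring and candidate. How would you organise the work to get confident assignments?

Your assignments depend on shared loci, so start with what goes into that freezer. Untreated pellets, shaved later, lack calls at about two thirds of loci, leaving little overlap between any two animals. Washes lack only about a sixth.

At the vehicle, within two hours of defecation, invert each pellet 10 times in 800 µL of CD1 lysis buffer. Remove the pellet, freeze the wash immediately at −20°C and extract from the liquid. Check genotype agreement using second pellets, then run your paternity analysis on the wash genotypes.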